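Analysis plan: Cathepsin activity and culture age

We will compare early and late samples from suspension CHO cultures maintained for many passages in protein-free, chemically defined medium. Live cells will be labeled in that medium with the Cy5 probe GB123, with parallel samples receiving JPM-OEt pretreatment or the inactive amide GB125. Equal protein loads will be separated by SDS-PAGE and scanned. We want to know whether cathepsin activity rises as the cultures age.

Use the standard analysis, integrating the inhibitor-sensitive bands, subtracting local background and comparing late with early samples at equal loading.

Extra care is needed when cells are grown with serum, because albumin holds non-quenched Cy5 probes through SDS-PAGE without the warhead. It then produces a strong 66 kDa band in active and amide lanes, though only a weak one with quenched probe. Our medium is protein-free, so that source is absent. We will keep GB123, make no albumin allowance, and read GB125 as an ordinary negative control, investigating any band it shows.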